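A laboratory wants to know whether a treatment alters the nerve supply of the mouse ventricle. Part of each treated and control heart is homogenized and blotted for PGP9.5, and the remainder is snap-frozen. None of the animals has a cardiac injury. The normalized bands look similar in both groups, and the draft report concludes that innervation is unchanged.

**1. Does the conclusion follow?**

It does not. PGP9.5 is the enzyme UCHL1, which heart muscle cells also express. Their great mass makes them the main source even in health, and after infarction they make still more. If nerves supply a quarter of the signal, losing half of them lowers the band by only an eighth. No loading control separates the two sources.

**2. What should the laboratory measure?**

It should measure fibers in sections. First it should cryosection and post-fix a frozen piece to check preservation. It can then co-stain for PGP9.5, cardiac troponin T and a second nerve marker, such as tyrosine hydroxylase. In matched regions, depths and orientations, only fiber-shaped profiles outside myocytes count. Fiber area divided by myocardial area is averaged per heart, expressed relative to the control mean, and reported alongside myocyte size.

**3. Could it simply subtract the muscle contribution?**

It could not, because treatment may change that contribution. The baseline share, roughly three quarters, also has thin support and would need checking in denervated or cell-specific knockout tissue.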